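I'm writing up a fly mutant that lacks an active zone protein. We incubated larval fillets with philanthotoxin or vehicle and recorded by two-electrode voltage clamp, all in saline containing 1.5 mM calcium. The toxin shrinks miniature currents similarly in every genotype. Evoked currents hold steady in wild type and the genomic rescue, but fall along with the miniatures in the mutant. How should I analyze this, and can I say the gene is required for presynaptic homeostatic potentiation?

The standard approach is to compare quantal content with and without toxin, and it is right for your data. That comparison can overstate a gene's role when recordings are made in 0.3–0.5 mM calcium, where some mutants fail to express potentiation that they show at physiological levels. You incubated and recorded at 1.5 mM, so that concern does not apply.

Divide each muscle's mean evoked current by its mean miniature current. Plot treated values as a percentage of the vehicle mean for the same genotype, remembering that complete compensation for half-sized miniatures would give 200%. Test the genotype-by-treatment interaction, accounting for muscles from the same larva, and give confidence intervals. Show the raw vehicle values too, so readers can judge baseline release.

If the analysis confirms the pattern you describe, write that the gene is required for acute presynaptic homeostatic potentiation at 1.5 mM calcium. The rescue ties the defect to your gene. These recordings do not say whether induction or expression fails, but your claim doesn't depend on that, so go ahead.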